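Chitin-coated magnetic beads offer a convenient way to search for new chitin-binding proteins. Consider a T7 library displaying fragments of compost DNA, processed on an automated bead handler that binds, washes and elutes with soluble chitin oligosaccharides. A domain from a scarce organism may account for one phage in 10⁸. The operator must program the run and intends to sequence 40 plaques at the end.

Program eight rounds, amplifying between them. Carbohydrate binders may gain only 10- to 15-fold per round, even with multivalent display and sugar elution. The rounds required are log(target odds / starting odds) / log(E), where E is net enrichment and odds are f/(1−f) for clone fraction f. Climbing from 10⁻⁸ to 10% therefore takes six or seven. The customary three leave about one copy in 30,000 phages at best, which 40 plaques will almost certainly miss. This enrichment range rests on limited evidence from wells, so check it on your beads by following a known binder diluted into insertless phage.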